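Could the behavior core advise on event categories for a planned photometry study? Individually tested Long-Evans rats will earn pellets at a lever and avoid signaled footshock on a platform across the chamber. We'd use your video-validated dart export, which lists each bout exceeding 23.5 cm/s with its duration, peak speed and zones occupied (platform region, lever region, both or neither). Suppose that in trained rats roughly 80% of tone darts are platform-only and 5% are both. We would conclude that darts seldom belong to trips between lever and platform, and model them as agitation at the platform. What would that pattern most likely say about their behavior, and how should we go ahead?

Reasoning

Could the darts be tracking errors? Video validation makes that unlikely, and testing rats alone rules out identity swaps. I accept that these are real fast movements.

But how much of a movement reaches the export? As described, a bout covers only the time spent above 23.5 cm/s. A rat leaving the lever starts near rest, turns and accelerates. It may cross the threshold only after leaving the lever region, then enter the platform region at speed. That complete trip is labeled platform-only. A rat that springs off the platform and slows before the lever gets the same label. The slower parts, which show where it came from and where it went, are discarded.

What does it take to be labeled both? The rat must stay above threshold from one region into the other. Since it starts and stops in those regions, this could be rare even if every dart belonged to a trip. Does validation protect against that? No, because a bout can be correctly detected and still be a fragment.

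Could agitation still be the answer? Quick turns or aborted exits could produce such bouts, and large, nearly touching zones would make clipping less important. But a platform offers little running room, and this task gives rats good reason to press and then dash for safety. The 80% and 5% figures cannot separate these readings. Choosing wrongly would assign photometry signals for avoidance or food seeking to agitation.

I think it more likely than not that many platform-only darts are the fast parts of trips between lever and platform. Before fixing categories, match the darts to the full position tracks, extending each back and forward to the nearest pauses. Classify them by origin and destination as platform approaches, departures or local movements. Model those separately, and consider agitation only for movements that begin and remain at the platform.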